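A ratio removes a nuisance only when both its terms respond to that nuisance in proportion. Today's reading gave me two failures.

A vibrating quartz sensor detects tethered particles through energy loss and frequency shift. Dividing the first by the second should cancel the amount bound, but energy loss grows more slowly, so fuller surfaces seem less dissipative.

The calcium dye Fura-2 is read at two excitation wavelengths, whose ratio should cancel fading. They can fade at different rates, however, making steady calcium appear to drift. Neither divisor behaves as assumed.

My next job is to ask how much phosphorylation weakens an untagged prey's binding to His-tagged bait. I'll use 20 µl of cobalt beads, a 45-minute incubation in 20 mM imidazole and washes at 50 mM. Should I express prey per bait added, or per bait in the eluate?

The second choice also trusts a measured divisor, here to track handling and nothing else. Yet binding itself can help bait survive imidazole washes. If my pair behaves that way, unmodified prey gets the bigger denominator and I underestimate the effect of phosphorylation. Unlike the sensor and the dye, this offers no established curve to correct with.

I'll use bait added, held constant, because recovered bait could cancel part of my effect. For each prey form and dose, I'll subtract the pmol recovered without bait. Eluted bait gets its own plot beside a bait-only control, and becomes a divisor only if replicates show that prey leaves it unchanged.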